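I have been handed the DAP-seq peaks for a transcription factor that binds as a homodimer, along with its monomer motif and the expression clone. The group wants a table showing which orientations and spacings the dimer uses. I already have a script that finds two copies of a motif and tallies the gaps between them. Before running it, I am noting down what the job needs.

Peaks arise from whatever genomic fragments the protein holds, consensus or not. At gaps around 0–1 bp, one subunit may prefer entirely different bases, so my script could miss even the commonest dimeric site. I'll mark empty tight spacings as unresolved. I need high-throughput SELEX with full-length protein and long random inserts, from which I'll learn whole-site matrices with neither half constrained. Then I'll scan real and shuffled peaks, change any altered half's informative bases in the matrix, and rescan. Unless matches fall sharply, the normal half may explain the enrichment.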